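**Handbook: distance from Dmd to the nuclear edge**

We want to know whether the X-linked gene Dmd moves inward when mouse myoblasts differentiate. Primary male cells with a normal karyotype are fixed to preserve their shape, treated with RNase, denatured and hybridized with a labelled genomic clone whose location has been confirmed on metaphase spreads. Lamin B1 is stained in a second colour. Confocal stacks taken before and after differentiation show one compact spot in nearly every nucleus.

1. Confirm what the probe detects. A lone spot can misplace a gene when the signal is RNA, because transcripts may collect away from their source. Such spots need checking against a DNA probe. These cells were RNase-treated and denatured, so the signal already comes from the locus, and one spot is expected from a single X chromosome. Measure it directly, with no further hybridization.
2. Select intact nuclei that lie wholly within the stack, since a missing surface could be the one closest to the gene. Treat close doublets consistently, as they usually represent a replicated locus.
3. Correct any offset between colour channels, then find the spot's centre and outline the lamina. Misaligned channels would distort short distances.
4. Calculate d = √(Δx² + Δy² + Δz²) from that centre to the closest point on the lamina. Convert to micrometres first, because voxels are usually deeper than they are wide.
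5. Compare the distributions across independent cultures and report them as Dmd positions. Record nuclear size and shape too, since either can alter distance to the edge.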